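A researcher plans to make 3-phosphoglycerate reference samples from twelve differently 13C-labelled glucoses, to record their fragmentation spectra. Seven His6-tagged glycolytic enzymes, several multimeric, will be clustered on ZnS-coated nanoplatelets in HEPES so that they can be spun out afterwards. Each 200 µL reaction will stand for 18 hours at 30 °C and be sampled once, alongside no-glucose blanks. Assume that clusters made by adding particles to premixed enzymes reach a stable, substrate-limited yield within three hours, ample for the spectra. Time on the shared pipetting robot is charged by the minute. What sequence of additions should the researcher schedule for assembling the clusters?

Start with how the order could affect assembly. His6 tags bind the ZnS surface rapidly and tightly, and multimeric enzymes carry several tags, allowing them to bridge particles. If enzymes are added to particles one at a time, the earliest may occupy the surface or form clusters before the others arrive. Adding particles to a premix lets all seven compete together, and this is the route already assumed to work.

Next consider whether a more elaborate sequence could improve the samples. Ordering the enzymes might change their proximity and hence the pathway rate, but rate affects the amount collected only while conversion is unfinished. Premixed clusters reach a stable, substrate-limited yield within three hours, and the only sample is taken at eighteen. Faster clusters would simply reach the same plateau earlier. Carbon isotope effects, typically a few percent at most, cannot consume that sixfold margin.

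Then ask whether assembly could alter the spectra themselves. The two halves of glucose can give differently labelled 3-phosphoglycerate, and one half must pass through triose phosphate isomerase, so an incomplete reaction could favour one labelled form. At the substrate-limited endpoint, both halves have had ample time to pass through, and label positions are fixed by enzyme chemistry regardless of arrangement. The no-glucose blanks will reveal any unlabelled product introduced with the reagents.

Finally, count the transfers. Adding seven enzymes and the particles separately to twelve reactions takes 96 dispenses before any blanks, plus any pauses between additions. A common batch takes seven enzyme transfers, one particle transfer and twelve dispenses, making twenty, with one more for each blank.

The researcher should therefore combine all seven enzymes in HEPES in any convenient order, add the nanoplatelets last with mixing, and allow the usual assembly time. The suspended clusters are then distributed among the reactions and blanks. It is very unlikely that staged additions, or a trial comparing orders, would repay the robot time.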